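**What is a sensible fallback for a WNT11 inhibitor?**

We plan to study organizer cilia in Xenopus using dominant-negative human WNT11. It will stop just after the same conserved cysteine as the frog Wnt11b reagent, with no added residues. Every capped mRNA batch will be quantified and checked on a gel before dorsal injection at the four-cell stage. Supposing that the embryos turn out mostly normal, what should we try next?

**Best answer**

Most people would suspect degraded RNA, but your gel will catch that before you inject.

I would look at the part of the design that was settled in a different protein. Wherever an artificial end is borrowed from a relative, the residues leading up to it differ somewhat, and a break that one chain tolerates may leave the other in short supply. Conservation in the intact protein gives no assurance about its pieces.

Your borrowed end falls at human residue 283. That fragment accumulates poorly in frog embryos, probably because it is unstable, and it inhibits weakly. Normal cilia could then persuade you that Wnt11 is dispensable when you had barely blocked it.

So move the stop codon. A good truncation point in one ortholog can be a poor one in another, despite a clean ending and an intact cysteine. Removing another 12 residues, cysteine included, brings the human protein to roughly wild-type levels and makes it a stronger inhibitor. The same change weakens the frog reagent, so there is no rule that shorter is better.

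Clone 271 and 283 together, with other neighbours if you can, as 271 isn't a proven optimum. Give siblings equal mRNA doses, including full-length WNT11 and the frog inhibitor as references. Compare the human proteins by western blot with a common epitope and a loading control. Finally, record pitx2c as left, right, bilateral or absent. Excess signalling mainly makes it bilateral, so take forward a construct that accumulates well and enlarges the absent class.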